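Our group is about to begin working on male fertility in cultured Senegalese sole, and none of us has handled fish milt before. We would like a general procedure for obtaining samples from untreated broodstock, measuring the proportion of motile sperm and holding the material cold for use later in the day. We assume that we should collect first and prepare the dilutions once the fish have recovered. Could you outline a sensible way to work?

Reverse that order and have the extender waiting in the syringe. Cultured sole milt that is collected dry and diluted a few minutes later has lower motility and keeps less well in the refrigerator than milt drawn straight into extender. The shorter exposure to undiluted urine probably explains the advantage.

Preload a 1 ml syringe with 200 µl of modified Leibovitz. Anaesthetize the male with 60 mg/l MS-222, gently massage the testes and press along the sperm ducts towards the pore. Draw 50 µl of milt directly into the medium and keep it over ice or at 4°C.

Urine is almost unavoidable, so accept it and screen afterwards. Activate 1 µl with 19 µl of seawater and reject samples with little or no movement. In those that move, expect about a third of the sperm to be motile. Strip extra males to cover poor yields.

Motility still drops within 6 hours, so move your stripping closer to the work that needs the milt, and aim to use each sample within 30 minutes.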